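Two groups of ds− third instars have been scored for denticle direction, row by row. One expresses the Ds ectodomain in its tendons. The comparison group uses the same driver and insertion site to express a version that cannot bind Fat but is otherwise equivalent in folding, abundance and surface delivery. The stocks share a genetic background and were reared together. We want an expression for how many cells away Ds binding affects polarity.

Write the mean polarity at distance d as a sum of three terms: the mutant's resting pattern B(d), any side effect of making the protein N(d), and the response to binding S(d). The first group then gives

P₁(d) = B(d) + N(d) + S(d).

A driver-only comparison would supply B alone. The difference would be N + S, and a distant side effect could pass for signalling. That is when one needs the transgene in ft− animals, with a separate ft− baseline, to estimate N.

Here the comparison larvae already make an equivalent, nonbinding protein in the same mutant. They therefore give

P₂(d) = B(d) + N(d),

and so P₁(d) − P₂(d) = S(d).

The plain two-group difference is the right estimate. Calculate P for each row of each larva as (anterior − posterior)/(all denticles, counting sideways ones), and put a confidence interval across larvae on the difference. Omit row 3, which is flanked by two sources. The range is the greatest distance showing a reliable shift toward the tendon, with the cells in between also responding.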